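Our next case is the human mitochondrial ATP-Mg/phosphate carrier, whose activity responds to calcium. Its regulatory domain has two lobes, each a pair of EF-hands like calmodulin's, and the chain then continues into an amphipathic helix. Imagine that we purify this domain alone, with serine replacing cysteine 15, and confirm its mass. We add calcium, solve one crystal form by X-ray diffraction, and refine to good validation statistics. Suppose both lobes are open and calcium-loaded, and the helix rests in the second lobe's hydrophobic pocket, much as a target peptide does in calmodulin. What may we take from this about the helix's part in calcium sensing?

We may take it that, with calcium bound, the domain holds its own amphipathic helix as calmodulin holds a target, which makes the helix a strong candidate for the moving part of the calcium switch.

The reasoning comes from how EF-hands work. Calcium binding swings their helices apart and exposes a hydrophobic pocket, and here we see the calcium, the open lobe and the occupant of the pocket together. With only one crystal form, we might ask whether packing put the helix there. Lattice contacts can readily shift a loose terminus or a surface loop, but this would require them to seat a helix in the very site that such lobes use for binding, in the usual manner. Moreover, the helix is tethered beside that site, so its local concentration is high, and burying the two hydrophobic surfaces against each other is favourable in solution too. We can therefore accept the interaction as a property of the calcium-bound domain.

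From this we can propose a mechanism. When calcium rises, the second lobe opens and captures the helix. When calcium falls, the pocket should close and release it, leaving it free to act elsewhere, perhaps on the membrane-embedded carrier domain. The captured state is what we have observed. Release and its effect on transport are the model's predictions, since our structure contains neither the calcium-free state nor the rest of the carrier.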